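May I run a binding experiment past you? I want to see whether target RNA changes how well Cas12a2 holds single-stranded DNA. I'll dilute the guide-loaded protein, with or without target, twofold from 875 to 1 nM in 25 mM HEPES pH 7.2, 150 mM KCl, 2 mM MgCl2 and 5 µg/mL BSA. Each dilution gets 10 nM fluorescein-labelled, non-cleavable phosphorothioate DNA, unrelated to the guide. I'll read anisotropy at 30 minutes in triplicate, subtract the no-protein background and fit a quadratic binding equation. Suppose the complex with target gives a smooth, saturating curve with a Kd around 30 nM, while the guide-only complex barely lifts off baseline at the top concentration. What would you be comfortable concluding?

The obvious reading is that target RNA switches Cas12a2 into a state that holds single-stranded DNA much more tightly. The DNA is unrelated to the guide and can't be cut, so neither guide pairing nor probe loss explains it.

What could undo that is if 30 minutes were too short to reach equilibrium. Taking a rough on-rate of a million per molar per second, a 30 nM Kd implies an off-rate of 0.03 per second, so equilibration takes a couple of minutes. Even tenfold slower kinetics would give a half-time of about four minutes at worst, and you're waiting over seven of those. The guide-only complex should settle quickly too, since weak binders generally dissociate fast and the top concentration speeds association. Your incubation is ample, and the quadratic fit handles depletion by 10 nM probe.

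I'd conclude that target RNA strongly promotes binding, with a Kd of about 30 nM for this DNA in this buffer. Report the guide-only Kd as greater than 875 nM, making the tightening at least roughly 30-fold.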